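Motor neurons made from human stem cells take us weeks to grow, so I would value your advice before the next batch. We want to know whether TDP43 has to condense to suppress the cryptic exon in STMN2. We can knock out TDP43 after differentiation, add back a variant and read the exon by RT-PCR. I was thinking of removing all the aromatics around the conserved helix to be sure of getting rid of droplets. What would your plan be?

Change only the phenylalanines to serine, leaving the tryptophans, tyrosine and helix intact. In HEK-293T cells this blocks visible condensation and largely preserves splicing of a reporter and several endogenous targets. Replacing all the flanking aromatics severely impairs reporter splicing there, at least partly because two tryptophans contribute separately from droplet formation. A defect from your broad mutant could therefore not be pinned on condensation.

Whether this carries over to neurons and STMN2 is unsettled, so build the comparison into your batch. Leave one set of knockout neurons unrescued, give a second wild type and give a third the phenylalanine mutant at matched expression. Measure endogenous STMN2 by RT-PCR in all three, even if you also run a minigene, since reporters and endogenous transcripts can disagree. Score droplets against nuclear fluorescence in parallel, using constructs with GFP in place of the RNA recognition motifs.

Should only wild type rescue, seek another noncondensing mutant before blaming condensation. The working expectation is that the diffuse mutant rescues too, in which case report that suppressing this exon does not need bulk condensation.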